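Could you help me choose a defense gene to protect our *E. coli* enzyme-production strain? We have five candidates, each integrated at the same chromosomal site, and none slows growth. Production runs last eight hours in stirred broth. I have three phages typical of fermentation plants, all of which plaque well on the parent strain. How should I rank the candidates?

You want to know how much a process is slowed, so be wary of any test that asks only whether it finishes. When a modest share of normal activity gives the full signal, even heavy losses go unrecorded. Worms with badly impaired transmitter release, for example, can still reach normal peaks of muscle calcium, probably because the muscle becomes more excitable. Their weakness emerges under prolonged stimulation.

The customary test for your job, efficiency of plating, can show a similar pattern. A phage making fewer progeny probably still produces a plaque, which counts the same as any other. You could discard a gene that would hold phage back considerably over successive cycles in your tank.

Plating can understate defense even when repeats agree, so measure phage multiplication in broth for all fifteen pairs before ranking. This can be more reproducible too, though the evidence comes from just one defense family.

Infect matched exponential cultures, including the parent, at 0.001 to 0.01 phage per cell. Start with three hours, adjusting for each phage so that it amplifies at least a hundredfold on the parent and has not plateaued. Remove the cells and titer everything on the parent. Using three or more biological replicates, rank candidates within each phage by their log reduction in yield, with plating results alongside.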